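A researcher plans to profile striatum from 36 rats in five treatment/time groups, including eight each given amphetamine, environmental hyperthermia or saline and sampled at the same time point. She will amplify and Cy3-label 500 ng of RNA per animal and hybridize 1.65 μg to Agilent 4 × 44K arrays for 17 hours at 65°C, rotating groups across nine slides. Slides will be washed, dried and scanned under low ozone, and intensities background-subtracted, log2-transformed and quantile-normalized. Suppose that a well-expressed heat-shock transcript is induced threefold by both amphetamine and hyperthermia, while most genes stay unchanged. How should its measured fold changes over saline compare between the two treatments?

In a one-colour design, each animal's RNA is measured on its own array, and fold changes come from differences between group means of log intensity. Both treatments share the same saline reference and time point, so any error in the saline mean moves both estimates together. A false difference between them would need something that acts unequally on the amphetamine and hyperthermia samples.

Slide variation is the obvious candidate, since the 36 arrays occupy nine slides that may hybridize, wash or scan differently. However, rotating the groups spreads each treatment across slides, and quantile normalization removes overall differences in brightness and distribution. Its assumption is satisfied here because most genes are unchanged. To make one threefold response look twofold, a probe-specific bias of about 0.6 log2 units would have to remain between the groups after averaging eight animals each. Residual slide effects for a well-expressed probe are more plausibly around 0.1 to 0.2 log2 units per array, as a rough estimate, and would largely average out. Cy3 is also relatively resistant to ozone, which is controlled in any case.

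Compression of the signal is the other consideration. Background matters little for a well-expressed transcript, while scanner saturation or flattening by normalization would require it to lie near the very top of the intensity range. Even then, the same probe reporting the same induced abundance would be compressed equally in both groups.

The two measured fold changes should therefore be about equal, each near threefold over saline, or roughly 1.6 on the log2 scale, perhaps slightly lower through ordinary array compression. The direct amphetamine-to-hyperthermia ratio should be close to one, with small departures reflecting animal variation and measurement noise.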